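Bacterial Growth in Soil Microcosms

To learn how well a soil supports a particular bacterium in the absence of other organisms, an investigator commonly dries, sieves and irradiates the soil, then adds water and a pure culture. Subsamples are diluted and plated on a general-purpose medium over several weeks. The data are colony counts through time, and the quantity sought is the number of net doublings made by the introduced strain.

These counts belong to the introduced strain only if regrown soil organisms have been excluded. A dose as high as 50 kGy is no guarantee, particularly in dry soil. Survivors too scarce to detect at first can multiply on killed biomass and dominate later plates. How frequently this occurs is poorly known, so each batch needs testing.

Rewet and incubate samples beforehand, plating at intervals and holding the plates at least a week. If anything grows, autoclave all the soil in its final vessels shortly before use and retest it.

During the experiment, maintain replicate uninoculated vessels under identical conditions. Plate them at every sampling through the last, and state the detection limit. Confirm colony identity by strain-specific PCR, or by parallel plating on a selective medium on which control soil yields nothing.

Net doublings equal log2(fN/N0), where N is the total count, f the confirmed fraction and N0 the inoculant recovered on day zero, with both counts per gram of dry soil. When controls remain blank and identity is confirmed, the totals can be used directly.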